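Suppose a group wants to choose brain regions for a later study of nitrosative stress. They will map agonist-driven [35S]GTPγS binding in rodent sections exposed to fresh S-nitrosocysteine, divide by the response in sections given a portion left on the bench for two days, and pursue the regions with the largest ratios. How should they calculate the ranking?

Each response is agonist-stimulated minus basal binding. Call the buffer response R. Fresh donor gives fR and aged stock gives aR, so their ratio is f/a. This equals the desired effect, f, only when a is one.

In rat brain sections, two-day-old S-nitrosocysteine exposed to light and air drives a nearly to zero, inflating the ratio and making rankings unreliable.

Measure a separately, comparing aged stock with buffer and equally aged thiol-free vehicle. Rank regions by fresh response divided by buffer response, and pursue those whose effects reverse with dithiothreitol and recur with several fresh donors.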